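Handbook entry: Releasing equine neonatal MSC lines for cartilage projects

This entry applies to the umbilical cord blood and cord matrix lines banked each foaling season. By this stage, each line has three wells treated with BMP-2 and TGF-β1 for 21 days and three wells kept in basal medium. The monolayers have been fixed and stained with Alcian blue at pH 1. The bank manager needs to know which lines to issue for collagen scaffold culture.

1. Capture coded brightfield and phase contrast pairs at 10× and 20× before any extraction. Lines that fail in scaffolds can equal good lines in overall colour, but carry it intracellularly.

2. Log each field as unstained, intracellular, extracellular or mixed. **Only blue reaching between and beyond cells counts**, because cartilage is built from deposited matrix. Log clumps without matrix at their edges as unresolved, since stacked cells also appear dark.

3. Release a line only if its matrix staining reliably exceeds that in basal wells. Subtracting total colour will not do, as treatment can also increase cellular staining.

4. Prioritise by the fraction of matrix-positive fields, treated minus basal. Where replicate scatter hides a difference, prefer cord blood, the better-supported source. Cord matrix lines that deposit matrix remain eligible.

5. Assess scaffolds on day 28 for safranin O, collagens II and I, and mineralisation, with a rejected line alongside when possible. This check is needed because the score is unvalidated, and stain location has not been shown to rank lines within one source.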